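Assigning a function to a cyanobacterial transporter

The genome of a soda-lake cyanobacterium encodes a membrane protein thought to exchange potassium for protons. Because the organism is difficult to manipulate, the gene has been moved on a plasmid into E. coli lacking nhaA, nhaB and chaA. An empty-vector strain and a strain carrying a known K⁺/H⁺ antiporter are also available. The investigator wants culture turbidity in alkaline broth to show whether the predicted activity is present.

Use tryptone–yeast extract broth without added KCl, buffered to pH 8.0 with 100 mM HEPES–Tris, and measure OD600 after 24 hours at 37 °C. The nutrients supply enough potassium for rescue. The customary 87 mM KCl lets the host itself grow at this pH, and compensating with pH 8.5 can suppress true positives. Growth counts only when the empty vector fails, the known antiporter rescues, and every strain grows at pH 7.0. Evidence for these conditions is limited, so retest negatives with 87 mM KCl in case their potassium affinity is low.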